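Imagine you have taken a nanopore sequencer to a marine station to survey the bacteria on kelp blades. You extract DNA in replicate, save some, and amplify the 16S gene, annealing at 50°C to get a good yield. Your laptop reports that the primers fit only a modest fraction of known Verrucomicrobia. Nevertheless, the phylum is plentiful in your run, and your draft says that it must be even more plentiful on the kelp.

Look at that annealing temperature. At fifty degrees, imperfect matches may prime quite happily, and whatever amplifies above the community average gains share. Your supposedly disadvantaged phylum could actually be exaggerated.

So take the saved DNA and run qPCR for Verrucomicrobia and for all bacteria. Divide their share of reads by their share of copies. Is the answer reproducibly above one, or below? Either is possible, and shotgun sequencing can check a surprise. Finally, try straight mismatch counting alongside weighted scoring. It may mirror your reads better, although the evidence for that is thin.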